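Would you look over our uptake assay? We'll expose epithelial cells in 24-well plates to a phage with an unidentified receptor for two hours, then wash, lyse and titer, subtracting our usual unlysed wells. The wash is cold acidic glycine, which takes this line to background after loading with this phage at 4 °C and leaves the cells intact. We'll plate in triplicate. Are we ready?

A lysate mixes what was on a cell with what was in it, so entry is overstated whenever attached material survives the wash. That is a real problem for polysialic acid-binding phage on neuroblastoma cells. Acid can harm those cells without clearing them, and proteases only partly inactivate the phage, so it is displaced with repeated changes of soluble polysialic acid instead.

For your wash to mislead you, it would have to leave infectious phage outside or damage the cells. Cells loaded in the cold carry only surface phage, and yours come clean and stay intact. Those are the conditions under which acid is suitable. Keep the glycine wash, make your usual subtraction, and run the assay as planned.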